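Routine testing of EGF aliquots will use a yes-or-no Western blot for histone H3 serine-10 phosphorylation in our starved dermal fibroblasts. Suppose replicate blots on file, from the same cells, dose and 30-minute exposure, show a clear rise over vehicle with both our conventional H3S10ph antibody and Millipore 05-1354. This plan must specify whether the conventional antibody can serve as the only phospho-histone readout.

The conventional antibody is sufficient. Trouble arises when the induced phosphate lies beside dimethylated lysine 9, as in starved IMR90 cells after 30 minutes of EGF, and the antibody cannot bind that form. Outcomes vary by laboratory, so each should compare its usual probe with a validated H3K9me2S10ph antibody on shared lysates. Our blots with 05-1354 supply that comparison, and the conventional probe demonstrably detects a response here. We will use it alone under these conditions, scoring each aliquot by whether the loading-normalized signal rises over vehicle.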